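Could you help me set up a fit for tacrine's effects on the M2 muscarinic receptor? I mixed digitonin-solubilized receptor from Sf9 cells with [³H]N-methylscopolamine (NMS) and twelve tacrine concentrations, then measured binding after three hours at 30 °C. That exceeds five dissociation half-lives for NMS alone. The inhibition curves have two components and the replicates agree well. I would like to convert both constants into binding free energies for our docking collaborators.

The standard route is to fit the curves and apply ΔG° = RT·ln(Kd/1 M), but that requires equilibrium constants, which three hours will not provide. Even without tacrine, NMS binding in this extract overshoots at about 20 minutes and takes some 9 hours to settle, apparently through a slow loss of affinity that dissociation half-lives miss. Tacrine slows equilibration further and can conceal the peak. Its weaker apparent constant can drift upward roughly tenfold with longer incubation, which amounts to about 6 kJ/mol.

Collect new curves before modeling.

1. Follow NMS alone through the first hour and at 3, 6, 9, 15, and 21 hours, confirming a stable, nonzero plateau. About 15 hours normally suffices.
2. With tacrine, start at 21 hours and check a later time at low, middle, and high concentrations.
3. Compare adding both ligands together with adding each one first. Extend the incubation until the curves converge, keeping tacrine-free controls to watch for inactivation.
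4. Fit only converged data, using a model that accounts for NMS occupancy, before calculating any energies.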